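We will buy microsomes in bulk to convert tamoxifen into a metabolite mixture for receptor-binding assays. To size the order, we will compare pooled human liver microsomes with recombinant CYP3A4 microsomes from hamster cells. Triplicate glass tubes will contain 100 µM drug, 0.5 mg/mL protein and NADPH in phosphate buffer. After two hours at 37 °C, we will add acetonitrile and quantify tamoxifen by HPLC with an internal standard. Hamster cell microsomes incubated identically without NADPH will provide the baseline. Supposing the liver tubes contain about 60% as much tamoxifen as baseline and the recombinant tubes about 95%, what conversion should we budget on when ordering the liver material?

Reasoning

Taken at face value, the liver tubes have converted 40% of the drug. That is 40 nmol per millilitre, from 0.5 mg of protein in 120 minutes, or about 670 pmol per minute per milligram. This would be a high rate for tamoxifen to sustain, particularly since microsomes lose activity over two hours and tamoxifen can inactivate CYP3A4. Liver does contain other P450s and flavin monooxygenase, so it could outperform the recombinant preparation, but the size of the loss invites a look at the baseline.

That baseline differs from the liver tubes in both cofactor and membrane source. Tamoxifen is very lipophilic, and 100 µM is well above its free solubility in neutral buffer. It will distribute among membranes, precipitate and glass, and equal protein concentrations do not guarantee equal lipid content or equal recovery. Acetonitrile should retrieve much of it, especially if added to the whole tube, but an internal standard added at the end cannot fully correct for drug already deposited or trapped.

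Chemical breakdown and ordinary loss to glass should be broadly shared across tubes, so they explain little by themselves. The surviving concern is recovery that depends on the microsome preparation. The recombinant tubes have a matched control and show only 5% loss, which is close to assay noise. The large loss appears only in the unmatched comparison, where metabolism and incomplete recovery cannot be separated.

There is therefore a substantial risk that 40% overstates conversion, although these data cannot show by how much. Would a smaller, cautious figure be safe? That would assume some known part of the gap is metabolism, and nothing here sets a floor. If liver tubes return only 60% without any cofactor, the borrowed baseline has created the entire apparent turnover. No conversion should be budgeted yet, even provisionally.

Before ordering, incubate the same liver lot with and without NADPH, extract both identically, and measure tamoxifen at time zero and two hours. Percent depletion is the amount left without NADPH minus the amount left with it, divided by the starting amount and multiplied by 100. If both sets fall to about 60%, the loss is not evidence of metabolism. Only a difference clearly beyond replicate scatter counts.

Since the metabolites are what you need, also quantify them against authentic standards, subtracting any found without NADPH, and size the order on product recovered per milligram. Until then, the result is about 60% parent recovery relative to the hamster baseline, with the fraction metabolized undetermined.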